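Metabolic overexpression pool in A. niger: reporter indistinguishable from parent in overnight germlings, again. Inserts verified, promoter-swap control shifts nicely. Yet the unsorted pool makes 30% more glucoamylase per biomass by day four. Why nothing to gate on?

Most likely you are looking before the phenotype exists. Overnight germlings have plentiful nutrients and little secretory load, so extra metabolic capacity may only help in older, producing mycelium. Your control shows that you can detect expression changes, but the inserts need not alter expression.

- Compare pool and parent daily through day four for reporter and glucoamylase per biomass. Late divergence in both supports a timing problem.
- If only the enzyme diverges, the reporter misses the benefit, perhaps in secretion or pellet morphology, so screen on activity.
- A few strong clones could also drive the gain, so inspect the bright tail.

To sort later, protoplast day three or four mycelium. Even surface-displayed reporters can leave usable signal in Trichoderma, but check yours for a tail beyond identically treated parent. Filter, then sort at low pressure into medium with 1 M sorbitol, allowing for roughly one-third survival. Confirm glucoamylase in flasks, since brightness doesn't prove secretion.

Otherwise, sort single spores ungated into deep-well plates and assay a few hundred at day four in production medium. For larger pools, try alginate-encapsulated microcolonies on a large-particle sorter.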